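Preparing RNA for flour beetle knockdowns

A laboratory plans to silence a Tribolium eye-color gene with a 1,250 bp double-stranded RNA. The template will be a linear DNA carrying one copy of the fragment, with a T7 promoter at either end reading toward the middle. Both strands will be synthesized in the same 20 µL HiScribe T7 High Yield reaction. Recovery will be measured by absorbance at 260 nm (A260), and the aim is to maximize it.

The telling detail is that both promoters read into a single copy. Under these conditions, that arrangement yields only about a third to a seventh of the duplex obtained from outward-reading promoters with one copy each. The mechanism remains unsettled, but the remedy does not depend on it.

Build outward from a central 225 bp spacer. On each side, place a T7 promoter facing away from the center, then the fragment, then three terminators (T7, rrnB T1, T7) oriented to stop that polymerase. The fragments must be direct repeats, so that the transcripts are complementary. Confirm that the clone retains both, and cut it in the vector backbone.

Transcribe 250 fmol for two hours at 37°C, followed by 20 minutes at 37°C with 2 U of TURBO DNase. Trim unpaired tails with RNase T1 and purify. The mass in micrograms equals A260 × 46.52 × dilution factor × volume in mL. Confirm the length on a native gel, and use this two-copy template for production.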